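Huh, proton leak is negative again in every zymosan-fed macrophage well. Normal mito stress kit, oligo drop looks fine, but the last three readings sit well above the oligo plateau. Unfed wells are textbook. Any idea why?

My best bet is the zymosan-driven oxidative burst. NADPH oxidase (NOX2) consumes oxygen regardless of rotenone and antimycin, and the report assumes that background stays constant. If it climbs during the run, subtracting the final OCR from the oligo minimum gives a negative leak. The burst may still be developing, or FCCP and the later injections may be boosting it. Incomplete inhibition is much less likely, given your textbook unfed wells.

One plate should settle it. Run five groups of fed wells: the usual stress test, the same with vehicle replacing FCCP, medium-only injections, rotenone/antimycin first, and the stress test after 30 minutes with a NOX2 inhibitor such as GSK2795039 (start around 10 to 25 µM). Include vehicle controls and unfed wells with inhibitor. Avoid DPI, which also inhibits complex I.

If the inhibitor brings the last readings below the oligo plateau, it's NOX2. A climb in the medium-only wells means the burst is rising by itself, while a climb only after the drugs means they're provoking it. If the inhibitor does nothing and the last three readings are still falling, try 1 µM each of rotenone and antimycin with a few extra cycles.

For the real experiment, feed for 30 to 60 minutes, wash off free particles, and wait until OCR is steady, which may take a few hours. Omitting FCCP may not help with zymosan, but if it brings the last readings below the oligo plateau, give every condition FCCP-free wells and use their mean rotenone/antimycin minimum as its background for basal respiration and leak. Otherwise, if you need an early time point or the drugs provoke the burst, keep the inhibitor in every group, adding it after uptake. Alternatively, subtract the time-matched OCR of the rotenone/antimycin-first wells, though that's approximate because blocking mitochondria can alter the burst.

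For the existing plates, report leak as not determinable rather than zero. Basal respiration, maximal respiration and coupling efficiency share the same faulty subtraction, but the oligo drop is still a reasonable estimate of ATP-linked respiration if the baseline was steady.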